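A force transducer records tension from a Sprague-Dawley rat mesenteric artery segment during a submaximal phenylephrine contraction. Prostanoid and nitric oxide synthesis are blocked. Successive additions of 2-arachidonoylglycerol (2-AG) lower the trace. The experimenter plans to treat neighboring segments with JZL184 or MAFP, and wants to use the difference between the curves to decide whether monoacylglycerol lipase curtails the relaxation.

A tension trace records all lost tone, whichever compound caused it. With baseline tension B, contracted tension C and current tension T, percentage relaxation is

R = 100 × (C − T)/(C − B).

Let A be the ordinary 2-AG response, D the drift, P the gain from protecting 2-AG, and I the inhibitor's own relaxation. Treating these as roughly additive gives

R(vehicle) ≈ A + D

R(inhibitor) ≈ A + D + P + I.

The difference is P + I, so it measures potentiation only when I is negligible. Subtracting I afterward is unreliable because lost tone also shrinks the available range, and extra phenylephrine merely masks it.

Concentration must therefore be capped by I, which may be substantial at the 1–10 µM used in cells. Because covalent inhibition accumulates, P can be obtained with just 300 nM JZL184 or 30 nM MAFP applied for 40 minutes.

The concentration at which I appears is not firmly established. Omitting 2-AG removes A and P, so measure I by comparing inhibitor alone with vehicle over a full curve's duration. Lower the concentration until those traces agree, then run the 2-AG curves.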